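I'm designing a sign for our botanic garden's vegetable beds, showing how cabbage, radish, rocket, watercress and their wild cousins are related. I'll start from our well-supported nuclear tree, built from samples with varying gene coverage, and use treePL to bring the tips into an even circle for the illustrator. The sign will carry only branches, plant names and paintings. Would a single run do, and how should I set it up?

Yes, a single run will do. I would ask for more if the sign announced how long ago these plants shared an ancestor. Such numbers can be fragile: within at least one plant family, treePL with one fossil yields crown ages differing by some 15–20 million years when the same reads are handled differently, even though that genome's main branches stay put. A printed date would call for trying several gene-coverage cutoffs and looking into alignment and dating settings.

Your visitors will see only names, pictures and connections. Since treePL keeps the relationships you feed it, a different run would just move the forks nearer to or farther from the centre.

Root the tree with your outgroup and check the labels against the plants in the beds. Give the root any convenient fixed age and use an ordinary smoothing value. Confirm that the tips line up and that the forks are far enough apart to read at a distance. Then export the circular drawing without node values or a scale bar, and send it to the illustrator.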